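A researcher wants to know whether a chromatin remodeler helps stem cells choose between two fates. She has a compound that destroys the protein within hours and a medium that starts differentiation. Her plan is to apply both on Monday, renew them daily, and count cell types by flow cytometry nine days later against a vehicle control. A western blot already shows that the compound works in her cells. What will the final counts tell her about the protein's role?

Final cell counts record decisions made days earlier, some of them soon after the differentiation cue. They therefore depend on the state of the cells when that cue arrived.

Put the cue at time zero and add compound at time s. Let protein removal take d hours, and let its effects on chromatin persist for another c hours. Cells are functionally depleted from s + d + c onward. Covering the whole response requires s + d + c ≤ 0, or s ≤ −(d + c).

Dosing with the cue fails this condition even for a fast degrader. An early decision can proceed normally, and nine days of treatment can then look like vehicle. **She should deplete before giving the cue.**

1. Add degrader or matched vehicle 24 hours ahead, in maintenance medium.
2. At induction, confirm target loss and retained identity in parallel wells, using OCT4 and NANOG for pluripotent cells.
3. Induce and supply fresh compound daily. This continuous arm against vehicle is the primary comparison.
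4. Vary only the start, beginning other arms on days 0, 1, 2 and 3 and treating to the end.
5. Vary only the end, pretreating further arms and washing out on days 0, 1, 2 and 3. Confirm protein recovery. Day 0 washout tests whether pretreatment alone suffices.
6. Measure lineage transcripts and gate flow markers jointly, since one marker can hide a minority fate. For each readout, choose the shortest window that matches continuous treatment.
7. Confirm by knockdown begun about 72 hours before induction, because degraders can remove other proteins too.

The 24-hour lead rests on BRG1 in one human line and neural protocol. Shorter leads are untested, and whether residual protein or chromatin lag matters more is unknown. Steps 4 and 5 establish the window in her own system.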